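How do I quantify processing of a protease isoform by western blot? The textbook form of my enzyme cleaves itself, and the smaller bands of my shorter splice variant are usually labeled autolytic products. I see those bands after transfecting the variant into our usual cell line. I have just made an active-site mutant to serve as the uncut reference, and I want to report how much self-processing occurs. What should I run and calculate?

Your mutant may not be an uncut reference. Changing the active site removes only the cleavage that the enzyme performs itself. Other proteases can still reach its cleavage sites, and splicing may have changed how fast it autolyzes. The calpain-3 variant hMp84 is a useful warning. In melanoma cells, wild type and mutant both give substantial full-length protein and similar fragments, although essentially only the wild type harms the cells. That picture is qualitative, and the role of other proteases is inferred, so test your own system as follows.

1. Find out whether those "autolytic" bands were ever shown to disappear with an inactive mutant of your isoform in your cell type.

2. Predict self-cleavage and cleavage by other enzymes separately, removing only the first for the mutant. If the variant is untested, allow for both an intact mutant and nearly identical lanes.

3. Run empty vector, wild type and mutant together at matched times, such as 24, 48 and 72 hours. Collect floating and attached cells separately, because cells that detach take their protein with them.

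4. Using unsaturated, background-subtracted bands, calculate cleaved fraction = fragment signal / (fragment signal + full-length signal). This comparison answers your question. Fragments that vanish in the mutant depend on the construct's activity. An unchanged fraction points to other proteases, while a partial drop suggests both routes.

5. Measure activity independently, ideally by cleavage of a known substrate. Also lyse a parallel sample directly in denaturing buffer to exclude breakdown during extraction.

Report the fractions for both constructs, since calling the entire wild-type fraction self-processing could greatly overstate it. If the lanes match, do not conclude that the mutagenesis failed, and do not treat the fragments alone as proof of activation.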